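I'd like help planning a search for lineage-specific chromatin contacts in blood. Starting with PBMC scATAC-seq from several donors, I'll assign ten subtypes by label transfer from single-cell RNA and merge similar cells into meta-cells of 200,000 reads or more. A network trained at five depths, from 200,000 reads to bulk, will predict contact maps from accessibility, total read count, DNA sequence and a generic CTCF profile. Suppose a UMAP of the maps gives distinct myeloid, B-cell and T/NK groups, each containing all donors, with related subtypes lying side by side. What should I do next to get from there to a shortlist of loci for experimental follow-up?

Go straight to differential analysis of the predicted maps. Average them by subtype within each donor, then compare lineages for each distance-normalized contact, using donors as replicates and controlling the false discovery rate. Rank contacts by effect size and consistency across donors. Favour those linking an accessible distal element to the promoter of a gene with matching lineage-specific expression in your RNA data. Take roughly ten to twenty loci, plus a few shared contacts as controls, into Capture-C or 4C on sorted cells, then test the confirmed enhancers by CRISPR interference.

The UMAP supports taking this step. Unequal meta-cell depth could in principle create groups, but every meta-cell meets the lowest training depth, and the network is given the read count. Depth would also be very unlikely to reproduce blood lineages, with related subtypes adjacent, across all donors.

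Because sequence and CTCF inputs are identical across cell types, the lineage differences come from accessibility. Expression helps you choose the ones likely to matter, and the contact assay establishes which predicted loops actually form.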